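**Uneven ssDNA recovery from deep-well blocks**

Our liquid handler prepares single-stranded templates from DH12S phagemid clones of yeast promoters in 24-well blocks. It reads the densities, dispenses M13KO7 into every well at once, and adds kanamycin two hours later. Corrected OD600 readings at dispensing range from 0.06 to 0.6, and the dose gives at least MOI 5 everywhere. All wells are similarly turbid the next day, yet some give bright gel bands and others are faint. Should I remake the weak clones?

Patterns like this arise when a robot infects wells simultaneously although they started growing at different times. For DH12S with M13KO7, each well's output reflects how many cells were infected when helper arrived. A well at 0.06 can catch up in turbidity and still deliver several times less DNA than one at 0.6. Your sparse wells already had the most helper per cell, so raising the dose is pointless.

Keep the clones for now, and plot band intensity against the logged density. Then program the robot to infect wells in batches as they approach 0.6. Dispense MOI × OD600 × 8 × 10⁸ × mL, which is about 3 × 10⁹ pfu for 2 mL at MOI 3. Allow 30 stationary minutes and 90 shaking minutes before adding kanamycin to 75 µg/mL. Shake overnight in the same wells, because subculturing infected cells into a fresh block can erase the yield.

This behaviour isn't seen in every lab. Check it by infecting a few weak clones at both densities, holding MOI constant, and running the products side by side.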